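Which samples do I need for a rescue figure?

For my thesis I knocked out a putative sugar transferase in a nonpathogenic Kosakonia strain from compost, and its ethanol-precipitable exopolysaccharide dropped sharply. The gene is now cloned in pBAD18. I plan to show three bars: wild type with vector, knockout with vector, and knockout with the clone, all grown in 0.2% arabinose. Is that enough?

Add wild type carrying the clone, and run all four strains without arabinose too. Omit glucose, harvest at equivalent growth stages, and normalize to cell density.

Treat the uninduced knockout with the clone as a real test. Background expression may restore the polymer, and reproducible recovery there establishes complementation. Full induction can oversupply the enzyme and make a correct clone look inactive. Your extra strain detects this: if induction leaves it slower or less productive than wild type with vector, disregard failed rescue at that dose. How often this happens is unknown, so measure both conditions.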